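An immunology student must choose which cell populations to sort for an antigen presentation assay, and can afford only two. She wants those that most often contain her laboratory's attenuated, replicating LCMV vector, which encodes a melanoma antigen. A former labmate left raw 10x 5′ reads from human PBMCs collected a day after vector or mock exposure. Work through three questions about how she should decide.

Most people would first plan a new run with viral primers. Why is that unnecessary?

Standard oligo-dT captures LCMV RNA despite its missing poly(A) tail, so the old reads should suffice.

How does she rank the populations?

She adds NP, GP, L, Z and antigen coding sequences to the human reference as genes, realigns, and calculates each type's fraction with any vector count, checking that mocks are negative.

What should she expect?

Monocytes, at roughly a third positive, and dendritic cells should lead. Her assay must still establish presentation.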